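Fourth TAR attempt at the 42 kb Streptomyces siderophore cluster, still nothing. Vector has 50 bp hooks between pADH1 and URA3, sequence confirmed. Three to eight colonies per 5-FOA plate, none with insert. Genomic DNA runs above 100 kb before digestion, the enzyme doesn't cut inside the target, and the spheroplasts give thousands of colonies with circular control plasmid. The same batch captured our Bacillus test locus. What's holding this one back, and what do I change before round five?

My best bet is inefficient recombination at short, GC-rich hooks, especially if they lie far from the fragment ends. Your controls largely clear the spheroplasts, and a few empty colonies is ordinary 5-FOA background.

I'd rebuild with 1 kb arms flanking the whole cassette, since only about 130 bp fits between promoter and gene. The order is left arm, pADH1, short linker with a unique cut site, URA3, right arm. Remove the old hooks, keep both arms in genomic orientation and within the restriction fragment, and linearize at the linker. Reclosed vector still dies on 5-FOA, while recombination at both arms replaces the cassette with your cluster.

Before building, check the vector map for a yeast origin. Bacillus DNA is AT-rich and often supplies its own ARS, whereas Streptomyces DNA rarely does. If your backbone is CEN-only, adding an ARS is the fix. pCAP03 already has one.

Also map the distance from each arm to its genomic cut site. If it is kilobases, cut with Cas9 within about 100 bp outside each arm, and confirm cleavage on a PCR product spanning the site. Avoid repetitive or extremely GC-rich targets, and sequence both from your actual DNA prep, since your strain may differ from the reference.

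For round five, use 2 to 4 µg of cut genomic DNA with 0.1 to 0.2 µg of linear vector, in several transformations alongside the Bacillus control. Success rates are uncertain, so PCR even a handful of colonies for both ends and the middle.

If that fails, assemble the cluster in yeast from five or six overlapping PCR fragments and sequence the whole plasmid.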